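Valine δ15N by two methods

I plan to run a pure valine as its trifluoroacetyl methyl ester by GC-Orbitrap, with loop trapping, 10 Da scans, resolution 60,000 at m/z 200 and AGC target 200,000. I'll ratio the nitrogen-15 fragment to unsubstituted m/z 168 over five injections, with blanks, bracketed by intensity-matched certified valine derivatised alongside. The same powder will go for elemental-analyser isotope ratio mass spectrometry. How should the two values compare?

The first thing I'd check is whether both methods see the same nitrogen. The elemental analyser burns everything in the powder, while your m/z 168 fragment is the derivative after loss of the methoxycarbonyl group. That fragment retains valine's only nitrogen, and neither derivatising reagent adds any. An impurity could separate the results, but even 1% foreign nitrogen differing by 20‰ would move the bulk value only 0.2‰, so this is negligible for pure valine.

Next is whether the bracketing really cancels the biases. Incomplete derivatisation, trapping and fragmentation can all fractionate nitrogen, but your standard is the same compound, prepared alongside and run at matched intensity. Only a difference in their behaviour survives, and two clean valines give little reason for one. Loop trapping also mixes the chromatographic peak, reducing bias from isotopologues eluting at slightly different times.

One thing that may differ is their carbon-13 content, which matters because that peak is roughly eighteen times the nitrogen-15 peak and only 6.3 mDa away. However, your resolution at m/z 169 is about 65,000, giving peak widths near 2.6 mDa, so they are separated. Space charge could still bias the smaller peak, but with the same AGC target and window it should act almost identically on both materials. A natural δ13C difference of 20‰ changes the neighbouring peak by at most 2%, so it would only slightly alter an already shared bias.

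I would expect the two δ15N values to agree within their combined uncertainty once both are expressed against atmospheric nitrogen, using the certified value to convert your Orbitrap ratios. As rough estimates, expect an uncertainty of one to a few per mil from five Orbitrap injections and about 0.2‰ from the elemental analyser. There is no reason to expect a systematic offset, and no correction for the derivatising groups is needed.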